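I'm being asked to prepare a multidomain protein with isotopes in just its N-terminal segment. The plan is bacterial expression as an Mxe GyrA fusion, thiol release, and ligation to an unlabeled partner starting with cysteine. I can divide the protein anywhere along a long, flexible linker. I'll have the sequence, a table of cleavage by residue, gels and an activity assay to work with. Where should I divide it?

My instinct is to take Lys, Arg or Gln from the table and cross out Gly. That could be wrong twice. In linkers like mine, those three often lose about half inside E. coli, whereas Gly releases well and gives tens of milligrams per liter. The evidence is from a single protein and other labs' results are mixed, so I need my own unlabeled pilot.

Trying several positions comes first. Even junctions sharing a final residue can differ about fourfold, so I can't assume Gly itself protects anything. Wherever I substitute it, I'll keep the native version for comparison.

I'll express for 6 hours at 25 °C and see on a gel how much fusion remains whole, checking the partner too. After thiol-free chitin binding, I'll cleave for over 12 hours at room temperature with 200 mM MESNA in 500 mM HEPES, pH 7.4, and look at what stays on the beads. Then I'll ligate at matched concentrations and assay activity.

The isotope goes to whichever junction makes the most functional ligated protein per liter.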